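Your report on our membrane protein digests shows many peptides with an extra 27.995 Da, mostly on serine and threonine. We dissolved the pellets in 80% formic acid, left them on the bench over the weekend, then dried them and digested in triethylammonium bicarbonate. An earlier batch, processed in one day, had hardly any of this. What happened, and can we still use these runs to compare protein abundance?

This is formylation from the weekend in formic acid. Concentrated formic acid esterifies serine and threonine hydroxyls, adding 27.995 Da, and the reaction builds with time and temperature, which explains your cleaner one-day batch.

The runs are probably usable for comparisons within this batch if all samples had the same exposure. Search again with variable formylation on serine, threonine, lysine and N-termini, and allow semispecific cleavage in a check search, because acid also cuts at aspartate. Then compare the formylated share of intensity across samples. If it is similar between groups, quantify as usual, and confirm key hits using peptides that show no formylation, ideally those lacking serine and threonine. Dropping only the modified forms won't remove bias, since their unmodified counterparts are depleted too.

If formylation differs between groups, or you need to compare against the earlier batch, I'd prepare the samples again together. With only leftover digest available, try mild base treatment on an aliquot, since the esters hydrolyze at high pH, though this risks deamidation and won't remove formyl groups from amines.

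Next time, use ice-cold formic acid for just a few minutes, keep it at minus 20 °C if there's a delay, and remove it promptly. Better still, dissolve the pellets in 5% SDS and digest by S-Trap or SP3, which avoids the problem entirely.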